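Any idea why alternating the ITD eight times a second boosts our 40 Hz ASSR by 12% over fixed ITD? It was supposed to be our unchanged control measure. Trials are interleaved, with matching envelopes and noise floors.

The likeliest reason is that 40 Hz is the fifth harmonic of your 8 Hz switching rate. Each switch evokes a response, and that repeating waveform has energy at multiples of 8 Hz, which adds to the ASSR according to their relative phase. A component just 12% of the ASSR's amplitude could do it with the ASSR itself unchanged, and neither interleaving nor matched noise floors would protect you.

The quickest check is to look at 24, 32, 48 and 56 Hz in your existing data. Subtract the fixed condition from the alternating one as complex spectra, within each participant. If the 40 Hz remainder is similar in size to the peaks at 32 and 48 Hz, overlap is a good explanation, though periodic modulation of the ASSR itself could also produce those peaks.

If only 40 Hz changes, check whether your fixed condition uses the same ITDs. Lateralisation can alter ASSR amplitude and topography, so the fair control is the average of fixed left and fixed right. Also record each ear's output on a coupler and compare envelope spectra, since switching can introduce small transients or envelope timing shifts. Applying the ITD to the carrier alone and switching at envelope minima deals with those.

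For the next run, separate the frequencies. At 6.5 switches per second, the nearest harmonic is 39 Hz, which four-second epochs resolve easily. Check multiples of half the switching rate too, because that is the full left-right cycle. Switches will no longer all fall at envelope minima, so smooth the transitions and include a control with identical phase changes in both ears. If the boost disappears, it was probably overlap. If it survives these controls, I'd start believing in real enhancement, perhaps through release from adaptation.

If you must switch regularly at minima, some harmonic will always land on the modulation rate. If the ASSR is only a check of recording quality, the simplest fix is to modulate at 80 Hz, where the harmonics should have faded. Confirm in a pilot that the peaks at 72 and 88 Hz are near the noise floor. If you stay at 40 Hz, take your control ASSR from the fixed trials only, and compare recording quality using nonharmonic noise bins and rejection rates. Either way, use the 8 Hz response as your binaural measure.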